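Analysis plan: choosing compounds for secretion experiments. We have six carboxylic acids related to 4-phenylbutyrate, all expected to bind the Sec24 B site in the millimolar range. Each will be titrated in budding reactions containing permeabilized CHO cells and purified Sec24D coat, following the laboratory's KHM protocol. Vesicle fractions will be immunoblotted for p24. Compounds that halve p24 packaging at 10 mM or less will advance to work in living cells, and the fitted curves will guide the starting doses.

The advancement decision will rest on reactions run in chloride. KHM supplies about 110 mM acetate, which can occupy the arginines that these acids must bind. Under simple competition, apparent Kd = Kd × (1 + [acetate]/Kd,acetate), so useful compounds could miss our cutoff and starting doses could be set too high. Acetate's affinity is unknown, which rules out correcting the curves afterward.

1. The final cell wash, resuspension and reaction will use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Coat stocks will be exchanged into chloride, and sodium added with the compounds will be balanced with NaCl.
2. Each p24 treated/control ratio will be divided by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, provided that these move together. This corrects for lost vesicle yield.
3. Sec24D L750W will define full blockade, and the cutoff will be applied to corrected values.

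Because the size of the interference in budding is not established, we will also test 4-phenylbutyrate and its salt control in both anions at equal ionic strength.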